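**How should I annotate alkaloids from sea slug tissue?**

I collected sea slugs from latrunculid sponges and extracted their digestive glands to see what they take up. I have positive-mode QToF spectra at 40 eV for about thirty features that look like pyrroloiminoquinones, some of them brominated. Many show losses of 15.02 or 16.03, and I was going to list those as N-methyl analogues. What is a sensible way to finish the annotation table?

**Best answer**

Your list would probably include compounds with no methyl group at all. Authentic makaluvamine I is methyl-free and gives both of those losses. The shared core seems to rearrange by an unknown mechanism, and narrowing the mass window won't help because the lost atoms are the same. I would rebuild the table this way.

1. Determine your mass offset using known compounds.

2. Sort the features into classes. HCN and CH₃NO losses point to unbranched makaluvamines, while CO losses from similarly small compounds point to damirones. Ions around m/z 249–251 suggest discorhabdins, and one near 211.04 suggests tsitsikammamines.

3. Compare each feature with the unmethylated parent of its class. This matters most: both the precursor and the fragments that keep the core should be heavier by CH₂, or 14.0157 Da. For makaluvamines, look for 202.0975 in place of 188.0818. For tsitsikammamines, look for roughly 159.05 in place of 145.03.

4. Account for other substituents. Add 77.9105 Da per retained bromine, and ask whether an extra carbon could be O-methyl, S-methyl or part of a side chain. Unmethylated makaluvamine D, for instance, keeps one side-chain carbon in its m/z 201 fragment.

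5. Write "putative N-methyl" where formula and shifted fragments agree, or an N-methyl reference spectrum matches. Write "putatively unmethylated" where equivalent evidence supports no methyl, whatever the losses. Leave the rest unassigned.

6. Test your calls on standards such as makaluvamines I and A. There is no established intensity cutoff for methyl loss, so use one only if several standards of each kind separate cleanly within the class.

This approach rests largely on putative annotations from one instrument at one energy. It offers no N-methyl marker for discorhabdins, and putative 16,17-dehydro tsitsikammamines lack the markers above. To fix a methyl's position, you need NMR or a standard matching in both retention time and spectrum.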